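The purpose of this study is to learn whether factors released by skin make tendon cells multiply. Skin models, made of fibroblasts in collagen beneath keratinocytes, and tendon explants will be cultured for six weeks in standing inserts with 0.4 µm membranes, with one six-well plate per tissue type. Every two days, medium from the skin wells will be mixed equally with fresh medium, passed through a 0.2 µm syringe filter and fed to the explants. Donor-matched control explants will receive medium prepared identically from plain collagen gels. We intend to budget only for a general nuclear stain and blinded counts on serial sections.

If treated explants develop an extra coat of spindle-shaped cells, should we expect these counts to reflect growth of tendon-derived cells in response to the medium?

A nuclear stain cannot tell a tendon cell from a skin fibroblast, and both are spindle-shaped, so the first question is whether skin cells could reach the explants. Over six weeks, fibroblasts might escape a gel and colonise the well beneath an insert, and from there they could be collected with the medium. However, every transfer passes through a 0.2 µm filter, and a fibroblast is over ten micrometres across, with a nucleus that cannot squeeze intact through pores remotely that small. The tissues also occupy separate plates, so there is no shared liquid or surface to cross. A new coat should therefore come from the explant.

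Next, cultured tendon often develops a surface layer by itself, as its outer cells respond to cutting and loss of load. Your donor-matched controls undergo the same injury and unloading, and their medium has had the same collagen exposure and filtration, so any extra coat points to the skin models. Living skin does consume nutrients that plain gels do not, but mixing equally with fresh medium every two days limits that difference, and depletion would be more likely to restrain growth than to create it.

Cells could also move from the core to the surface without multiplying. That would leave the total unchanged while emptying the interior, whereas growth would add nuclei overall, and counts on serial sections let you see both regions. Better survival could contribute to a difference between groups, but it would mainly preserve cells where they already lie and would not readily build additional layers. Blinding protects you against reading those layers too generously.

Yes, if an extra coat appears and the counts rise with it, you can reasonably read that as growth of tendon-derived cells in response to the medium. I am very sure about the cells' origin and fairly sure about multiplication, and the study can proceed with the stain and counts you have budgeted for.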